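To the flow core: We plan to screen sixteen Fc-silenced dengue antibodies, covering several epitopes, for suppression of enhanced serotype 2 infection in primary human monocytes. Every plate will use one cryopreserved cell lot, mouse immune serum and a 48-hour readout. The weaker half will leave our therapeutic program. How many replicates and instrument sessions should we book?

Variation among monocyte donors is the usual concern, but your single lot removes it from this comparison.

What affects the booking more is that every well repeats a contest with the same surrogate. Replication reduces noise while preserving any bias that surrogate introduces. Your candidates probably compete with the enhancing antibodies, and a mouse repertoire could consistently push good ones into the bottom half. In animals, modest evidence indicates that candidates failing against mouse serum can succeed against human serum. In monocytes we can only suspect this, and comparing sera would settle it.

Please replicate across sera, using at least two human donors with primary infections of other serotypes. Book one session to locate each serum's enhancement peak, then, as a starting point, three independent runs in duplicate. Normalize to each serum alone. On K562 cells, that measure outperforms neutralization and avidity across epitopes, but it shouldn't eliminate candidates unaided. Leave time to confirm protection in mice with those same human sera before removing any antibody.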